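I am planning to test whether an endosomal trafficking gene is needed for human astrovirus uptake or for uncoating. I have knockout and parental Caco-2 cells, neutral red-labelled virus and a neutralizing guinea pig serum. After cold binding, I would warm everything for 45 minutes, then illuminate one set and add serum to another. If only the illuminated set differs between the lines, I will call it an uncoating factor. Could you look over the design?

Give the serum arm its own timing before you compare the lines. Forty-five minutes is about the genome release midpoint for one human astrovirus in Caco-2 cells, but that virus takes around an hour to half-escape one monoclonal and around two hours with one serum. Both your lines could have so few foci at 45 minutes that you miss a difference and wrongly assign the gene to uncoating.

First, settle the serum dilution, exposure time, temperature and washes. Keep them identical throughout, and make a fresh curve if any of them changes.

Second, bind virus to parental cells in the cold and warm for 0, 30, 60, 120, 180 and 240 minutes. Include wells with and without serum at every time, protect labelled virus from light, and divide the paired focus counts.

Third, look at the unwarmed serum wells. They should be nearly blank. If they are not, increase or change the serum, or find where the plates are warming early, and repeat.

Fourth, draw a line between the warmed samples just below and above 50% and read off the crossing time. If your first warmed sample is already over 50%, add earlier ones. If the last is under 50% or escape has not levelled off, continue longer. Use the crossing time for any single-interval comparison.

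Fifth, obtain the knockout's escape curve, plus neutral red curves for both lines using illuminated and dark wells. For each assay, divide the knockout half-time by the parental half-time.

Finally, compare those fold changes. This kind of comparison works for the coreceptor FcRn, whose loss slows both monoclonal escape and genome release nearly threefold. For your gene, matching delays would support an early shared step, whereas delayed release with unchanged escape would favour uncoating. Describe the serum values as escape times, since even blank starting wells do not make them physical uptake times.

Start with the parental serum curve, and book the knockout comparison after it.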